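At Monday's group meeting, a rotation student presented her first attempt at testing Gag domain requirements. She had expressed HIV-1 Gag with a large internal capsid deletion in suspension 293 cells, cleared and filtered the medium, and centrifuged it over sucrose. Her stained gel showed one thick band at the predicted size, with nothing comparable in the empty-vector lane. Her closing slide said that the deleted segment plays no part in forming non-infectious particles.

Review: The gel establishes only that the protein leaves cells in a form that sediments. Even a thick, clean band can come from Gag that builds no particles, perhaps travelling on scraps of membrane.

She should fix mutant, full-length and empty-vector cultures two days after transfection and compare thin sections in the electron microscope. Her conclusion requires round buds and released shells resembling the roughly 100 nm full-length particles. Finding only wide, dense patches would suggest failed assembly and call for imaging the pellet. Meanwhile, the slide should read, "Pelletable Gag is released; assembly is untested."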